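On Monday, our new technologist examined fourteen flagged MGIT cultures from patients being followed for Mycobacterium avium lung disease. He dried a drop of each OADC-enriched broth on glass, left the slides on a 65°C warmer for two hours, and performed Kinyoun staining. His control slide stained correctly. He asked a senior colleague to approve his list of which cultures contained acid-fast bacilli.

The negative readings should not be approved yet, and the positive ones may understate the numbers present. His control shows that the stains work, but says nothing about whether the broth smears stayed attached. Much of such a smear comes off after heat alone, even though OADC supplies albumin.

He should repeat the slides with UV-C after heating, which converts that albumin into a film that holds the bacilli. For each tube, he should air-dry 30–50 µL on a 1 cm circle and use the warmer as before. The uncovered smears should then face the lamp for 10 minutes in a crosslinker giving about 3.5 mW/cm². A closed safety cabinet's germicidal lamp also serves, given at least 4 hours. Staining and infection precautions remain the same.

A clear circle afterward suggests wash-off. Haze is encouraging, but medium alone produces it, so he must count bacilli in 100 fields at 1,000× on coded slides. He should include uninoculated broth because false-positive rates are unmeasured, and validate sparse samples separately because UV can weaken their staining.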